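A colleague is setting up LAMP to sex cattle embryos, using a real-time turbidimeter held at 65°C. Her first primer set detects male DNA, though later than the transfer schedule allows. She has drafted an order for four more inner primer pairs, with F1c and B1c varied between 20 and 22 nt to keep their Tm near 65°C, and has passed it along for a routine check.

These variants sample too narrow a range. Much shorter stems often amplify sooner or with less background, probably because folding within one strand makes them more stable than calculated. She should remove bases from the 5′ ends of F1c and B1c together, making pairs near 17, 15-16, 14 and 12 nt (stem Tm about 57, 52, 47 and 40°C), with everything else unchanged. The best length differs between sets and the evidence is narrow, so all four need 90-minute turbidity runs with replicate positives and blanks. She should keep the quickest of the cleanest.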